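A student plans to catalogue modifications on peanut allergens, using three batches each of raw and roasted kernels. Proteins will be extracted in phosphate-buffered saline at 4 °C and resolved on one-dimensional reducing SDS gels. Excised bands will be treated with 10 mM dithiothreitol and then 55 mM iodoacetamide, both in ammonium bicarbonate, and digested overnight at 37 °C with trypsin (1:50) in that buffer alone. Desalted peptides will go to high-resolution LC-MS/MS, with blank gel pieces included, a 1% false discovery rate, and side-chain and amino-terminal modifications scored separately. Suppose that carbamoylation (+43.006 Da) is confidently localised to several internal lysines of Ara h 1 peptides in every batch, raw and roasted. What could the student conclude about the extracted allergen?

We first need to ask whether the overnight digestion could have added these groups. The usual culprit is cyanate from urea, but this procedure contains no urea. Ammonium bicarbonate, typically around 50 mM, supplies plenty of ammonia and carbon dioxide, but their conversion to cyanate in water at 37 °C is negligible. Carbon dioxide does form carbamates on amines, but these add 43.990 Da and fall apart on acidification.

Now let's put the competing rates side by side. Trypsin cuts most accessible lysines within roughly minutes to a few hours, whereas any trace carbamoylation would accumulate slowly all night. A late reaction would therefore mainly label new amino termini, which are much less protonated than lysines at pH 8, along with some peptide-terminal lysines. Our modified lysines are internal, just as expected if they were already blocked when trypsin arrived. A lysine beside proline or acidic residues might escape cleavage anyway, but explaining several sites that way still requires a reagent we don't have. The separate amino-terminal scoring lets us check for that background.

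Could we be misreading another adduct? Iodoacetamide adds 57.021 Da, so it doesn't fit. Acetylation with a mispicked carbon-13 peak gives 43.014 Da, about 5 ppm away on a 1,500 Da peptide, but high-resolution isotope envelopes and fragment masses should distinguish it. Repeated confident assignments make that confusion unlikely.

The student can reasonably conclude that some of the extracted Ara h 1 carried carbamoylated lysines at these sites before digestion. Because they occur in every raw batch too, roasting is not required to produce them. Detection alone doesn't tell us what fraction is modified, whether roasting changes that fraction, or whether the modification arose during seed development, drying or storage.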